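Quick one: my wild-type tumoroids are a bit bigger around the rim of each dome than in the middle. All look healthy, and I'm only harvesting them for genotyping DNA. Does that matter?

No, that doesn't matter for genotyping. Tumoroids near the rim usually grow a little larger because oxygen, nutrients and growth factors reach them through less gel. Their genotype is the same, so harvest the whole dome and pool them.

Just wash off most of the gel with ice-cold PBS before lysis, which gives a tighter pellet and cleaner DNA. One reasonably full dome is normally plenty for PCR. If you later need uniform sizes for a growth or drug assay, use smaller domes or seed a little more sparsely.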